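Repeats that share a starting point leave its uncertainty out of the result, making estimates look firmer than they are.

When an evolutionary tree is dated from one distant fossil, bootstrap replicates all reuse the same processed sequences. Another defensible alignment or filter can push the date well beyond their interval, probably by altering relative branch lengths.

When long DNA repeats are sized, repeated injections all reuse one PCR product. Independent reactions give peaks of different positions and heights, possibly because only a few long molecules amplify. Reinjection measures just the instrument's noise.

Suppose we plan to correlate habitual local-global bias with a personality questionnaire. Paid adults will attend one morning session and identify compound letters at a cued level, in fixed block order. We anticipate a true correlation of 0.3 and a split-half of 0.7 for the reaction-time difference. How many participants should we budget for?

Here the morning is the shared alignment or PCR product, and its halves probably carry the same temporary state. A power calculation using their agreement counts that state as trait signal. We would recruit too few people and could miss a real association. Since tasks differ in stability, changing the task is also part of the remedy.

1. Forecast from design. Directed bias retests at 0.3-0.4 despite high split-halves. For undirected matching, tentatively allow 0.6-0.7, even with reaction-time scoring.
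2. Prefer matching, with 32 free-choice and 32 single-match trials interleaved. Take reaction times only from correct single-match trials.
3. Pilot two sessions a week apart and bootstrap participants. Do not cap reliability at a short task's corrected split-half, which is very imprecise.
4. Size the sample to detect 0.3 × √(bias retest reliability × questionnaire reliability).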